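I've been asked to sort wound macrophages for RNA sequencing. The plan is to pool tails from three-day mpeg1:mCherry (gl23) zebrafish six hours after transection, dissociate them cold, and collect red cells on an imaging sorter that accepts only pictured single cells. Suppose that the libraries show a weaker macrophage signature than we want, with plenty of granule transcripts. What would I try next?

Most people would blame cells stuck together, but the sorter's pictures exclude those.

What remains is that one reporter decides who gets into the tube. Lineages share markers more widely than early validation reveals, and a gate collects them all. I'm reminded of the mouse Cdh5-Cre line, which targets vessel lining but also alters sensory neurons, so that apparently vascular effects may be neuronal.

My uninvited cells would be neutrophils. They would dilute the macrophage transcripts, and I might describe their granule genes as a new macrophage state. Sorting again on red would keep them.

Under the microscope, gl23 does label some neutrophils at these wounds, about a seventh of all labelled cells when paired with mpx:GFP (i114). Their share after dissociation could differ, so I'll measure it. I'll cross in i114, set gates with single-transgenic siblings, and collect red-only and double-positive cells separately. Cells evenly filled with both colours go down as neutrophils, and the granule transcripts should follow them. The macrophage libraries will come from the red-only tube.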